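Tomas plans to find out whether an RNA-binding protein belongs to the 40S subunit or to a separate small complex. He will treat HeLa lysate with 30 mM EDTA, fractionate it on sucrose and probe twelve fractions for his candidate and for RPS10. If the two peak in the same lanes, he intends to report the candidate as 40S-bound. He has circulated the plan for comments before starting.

Tomas should measure 18S rRNA across the gradient and let that define the 40S lanes. After this treatment, RPS10 is undetectable in the 40S peak and lies near the top. A free candidate could overlap it there and be reported as bound, while one that stayed on the subunit would fail his test.

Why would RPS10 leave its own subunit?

EDTA chelates the magnesium that holds ribosomes together, but the exact cause of release is unsettled. Magnesium loss may suffice, or it may just loosen the protein, with detergent, heparin or dilution finishing the job. The loss is known in lysate containing CHAPS and heparin, and omitting them is not a proven fix.

He should add an untreated gradient, confirm that EDTA removes polysomes and 80S, and map each condition by absorbance and both rRNAs. All twelve fractions should be blotted beside input, with rRNA and protein checked for degradation. A candidate found at the top could still be a displaced binder. The plan should go ahead with 18S rRNA replacing RPS10 as the reference.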